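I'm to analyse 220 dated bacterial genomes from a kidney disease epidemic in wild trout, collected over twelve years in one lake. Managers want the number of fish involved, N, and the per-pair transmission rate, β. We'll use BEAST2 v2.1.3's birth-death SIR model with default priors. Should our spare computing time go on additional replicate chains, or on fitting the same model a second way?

Both numbers feed one early signal, growth that depends on βN. When unknowns can substitute for each other like that, a method may consistently pick the wrong combination, and repeating it will just return that combination again.

This software and these priors can exaggerate N some fivefold and cut β to about a tenth, despite converged replicates. No one has established why. Results vary among labs, and trout may not mix as the model assumes, so for this lake it's only a possibility. But it would have managers believing that far more fish are at risk than really are.

I'll spend the time on a second method, approximate Bayesian computation with a tree-shape kernel, which can estimate N and β much better. Removal and sampling rates, its weaker side, will stay with BEAST2. I'll compare our dated tree with about ten simulated trees per proposal, each pruned to 220 tips. To decide between any conflicting estimates, I'll give both pipelines simulated alignments with our sampling schedule and known N and β, which should show whether the bias reaches data like ours.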